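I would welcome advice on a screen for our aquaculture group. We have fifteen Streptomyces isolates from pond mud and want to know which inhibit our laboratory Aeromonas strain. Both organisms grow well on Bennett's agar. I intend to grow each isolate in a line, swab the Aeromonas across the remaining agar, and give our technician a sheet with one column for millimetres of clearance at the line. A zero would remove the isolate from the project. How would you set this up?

Your sheet has room only for what happens at the producer's edge, and a zero there eliminates the isolate. On ISP7, a reference strain of Klebsiella pneumoniae grows close to some cave Streptomyces yet is partly or completely inhibited farther away. Growth beside a producer therefore does not prove inactivity. Whether Aeromonas does this on Bennett's agar is unsettled, so neither expect it nor exclude it. Looking along the rest of the streak costs very little.

1. Inoculate each producer as one central line on a square plate. Make a matching Bennett's plate with an isolate known to be inactive, so that you can see normal indicator growth on that medium. Incubate them together for 7 days at 28°C.

2. Grow the Aeromonas overnight at its usual temperature. Suspend several similar colonies in broth to an OD625 of 0.08–0.13, equivalent to 0.5 McFarland, and use this for all plates.

3. Swab perpendicular to the producer, keeping streaks 2 cm apart, and incubate overnight at the temperature that suits your strain.

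4. Put each plate beside the control and compare the streaks all the way to their tips. This is the step that matters most. Write down where every affected stretch starts and stops, and whether growth there is missing or only reduced.

5. Repeat any doubtful case alongside the control, with replicate streaks swabbed toward and away from the producer. Accept inhibition that returns at the same distance while the control grows evenly. A patch that follows the stroke, shows up in the control or fails to return means that you should fix the inoculation or plates and retest.

A single zone starting at the producer can still be recorded as an ordinary gap. Give your technician columns for zone start, zone end and degree of inhibition, and keep every isolate that suppresses the Aeromonas at any distance.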